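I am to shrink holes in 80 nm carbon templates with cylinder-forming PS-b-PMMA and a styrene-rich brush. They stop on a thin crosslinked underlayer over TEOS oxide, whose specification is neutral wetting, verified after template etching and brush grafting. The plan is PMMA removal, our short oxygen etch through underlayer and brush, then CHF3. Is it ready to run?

One brush meets two materials here, so I can't assume that they end up alike. A floor that prefers the core block can gather its own layer of it, stacking the other block above. Brushed TEOS can do that between PS-wetting walls, leaving tens of nanometers of PS that a short etch would never clear.

But that requires the polymer to touch a PMMA-wetting floor. My oxide is buried, and the surface above it is neutral after all the processing. Neutral floors are the standard way to let cylinders stand right down to the substrate. I'll remove the PMMA, run the usual short oxygen step, and etch the oxide as written.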